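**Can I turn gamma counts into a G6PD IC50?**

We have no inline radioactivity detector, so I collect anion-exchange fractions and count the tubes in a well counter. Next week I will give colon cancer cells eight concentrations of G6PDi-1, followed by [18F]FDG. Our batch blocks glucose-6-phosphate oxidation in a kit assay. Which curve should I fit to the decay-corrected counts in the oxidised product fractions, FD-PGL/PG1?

**Best answer**

Those counts come from a fluorinated substrate, whose response to a drug can run opposite to that of glucose-6-phosphate. G6PDi-1 and DHEA can push up both FD-PGL/PG1 and uptake, even where silencing G6PD removes most of that product and silencing hexose-6-phosphate dehydrogenase (H6PD) hardly touches it. Counting tubes does not change this, so your curve may climb, and its midpoint need not be a G6PD IC50.

I would do three things before fitting.

1. Give lysates either glucose-6-phosphate or FDG-6-phosphate at 30 mM, plus 0.6 mM NADP+. Follow absorbance at 340 nm with and without drug.
2. Add a DHEA arm to the cell experiment, and label everything for an hour in 1 g/L glucose. Pool lactone and acid counts, and normalise per cell.
3. Most importantly, include separate G6PD and H6PD knockdowns, blotted at around 72 hours. Credit an enzyme only if its loss reduces the product. Two drugs agreeing cannot settle that.

The evidence is thin and labs disagree, so let these controls establish the direction in your cells.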